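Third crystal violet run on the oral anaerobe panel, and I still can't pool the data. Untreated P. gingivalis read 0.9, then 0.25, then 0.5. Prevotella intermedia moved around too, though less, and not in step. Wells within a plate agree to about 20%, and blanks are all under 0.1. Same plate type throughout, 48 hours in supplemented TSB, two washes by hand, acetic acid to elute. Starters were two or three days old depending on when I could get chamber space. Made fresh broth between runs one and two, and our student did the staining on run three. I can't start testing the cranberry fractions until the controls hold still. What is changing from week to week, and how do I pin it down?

My best bet is starter age. Between days two and three, P. gingivalis can lose considerable viability, so equal ODs give unequal live inocula. The species moving out of step also points to their individual starters, since a shared staining error would tend to shift both together.

Broth comes next, particularly hemin and how thoroughly it was reduced, followed by washing, which can hit fragile P. gingivalis films harder. The student can't explain the drop in run two.

Start from plates of a fixed age, grow a starter, then subculture for a fixed 18 to 24 hours to late log phase and inoculate at OD600 0.1. Use a jar if chamber access would disrupt that timing. Keep to one lot of TSB and supplements, protect the menadione from light, and reduce broth overnight.

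To pin it down, compare one, two and three day starters at matched OD in two broth batches, on duplicate plates, with you and the student staining one each. Read growth before washing and plate the inocula for counts. Differences within plates identify starter or broth, while differences between plates suggest handling. If P. gingivalis grows well but stains weakly, compare 0.01 and 0.03 with 0.1, since heavier seeding can reduce its biofilm, though that may not hold for your strain and medium.

Then start the cranberry fractions. Some drift is normal with crystal violet, so put vehicle controls on every plate, plot percent of control and analyse with run as a block.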